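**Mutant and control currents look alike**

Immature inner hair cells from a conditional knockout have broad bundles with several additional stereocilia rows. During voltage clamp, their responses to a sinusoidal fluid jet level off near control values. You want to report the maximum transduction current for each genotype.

**Possible cause:** Some rows may be understimulated, and stronger oscillation can split the bundle before recruiting them.

**Remedy:** Keep a safe amplitude and insert a step toward the tallest row between two identical bursts. Start near a quarter of peak drive, increasing cautiously until the second response levels off with the bundle intact. Divide the second mean peak-to-peak current by the first. Values above one suggest missed current. Report the largest reproducible response, as a lower bound if unsaturated. Evidence is limited, so check that omitting the step removes the gain.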